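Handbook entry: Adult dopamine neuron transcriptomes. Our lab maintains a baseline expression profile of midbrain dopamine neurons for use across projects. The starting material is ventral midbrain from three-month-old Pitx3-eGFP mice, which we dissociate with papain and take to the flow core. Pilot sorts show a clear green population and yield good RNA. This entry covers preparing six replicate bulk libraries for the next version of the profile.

1. Cross in Dat-Cre and a Cre-dependent red reporter. GFP alone also captures Dat-low neurons, about half of which lack dopamine machinery.

2. Count reporter, TH and Slc6a3 (Dat) overlap in age-matched sections spanning the midbrain. Include the midline, where Dat-low cells concentrate.

3. Collect live, nucleated singlets that are both green and red. This step matters most, because isolation can turn a Dat-low minority of around one in ten into the majority. These are healthy cells, so viability gates pass them.

4. Check an aliquot cell by cell, since pooled Th enrichment hides mixtures. Look for Th-negative cells carrying Nxph4 and Slc17a6, or Gad2 and Slc32a1.

5. Calculate each group's relative recovery as [s/(1−s)]/[t/(1−t)], where s and t are its sorted and tissue fractions. A value of one means proportional recovery. Measure this locally, because the size of the bias is poorly established. If dopamine neuron losses are severe, consider nuclei and repeat the check.

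6. Describe the libraries as classical dopamine neurons, because the double gate omits Th-positive, Dat-low subtypes.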